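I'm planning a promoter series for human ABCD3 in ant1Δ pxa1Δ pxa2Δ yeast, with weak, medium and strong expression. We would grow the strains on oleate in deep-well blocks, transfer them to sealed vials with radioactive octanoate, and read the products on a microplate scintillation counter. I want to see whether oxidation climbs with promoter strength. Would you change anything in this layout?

Fill the blocks with 2% ethanol medium, free of oleate and Tween 80. ABCD3 boosts octanoate oxidation in this host once it has grown on ethanol, whereas oleate growth hides the boost. Your series could therefore look flat even with functional protein, whichever counter you use. Give every block its own empty-vector wells, plus ABCD1 wells to confirm that the assay runs. Grow them all overnight at 28°C, then plot each promoter's gain over the ethanol-grown empty vector from the same block.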